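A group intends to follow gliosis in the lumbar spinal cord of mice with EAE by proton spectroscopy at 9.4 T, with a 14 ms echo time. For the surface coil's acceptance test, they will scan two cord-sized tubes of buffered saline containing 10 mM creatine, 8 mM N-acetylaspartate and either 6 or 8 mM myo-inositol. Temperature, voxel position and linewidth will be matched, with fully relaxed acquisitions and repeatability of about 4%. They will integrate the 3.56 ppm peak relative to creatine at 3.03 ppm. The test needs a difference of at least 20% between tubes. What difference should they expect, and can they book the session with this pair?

With creatine at 10 mM in both tubes, the inositol-to-creatine ratio should scale as 8 divided by 6. That is a 33% increase, or a 25% difference if expressed against the stronger tube. Proton counts and coupling losses at 14 ms affect the absolute ratio, but they are the same in both tubes and cancel.

Could they see that difference for the wrong reason? A surface coil's sensitivity falls steeply with distance, but voxel position is matched and creatine provides an internal reference. Full relaxation removes differential saturation, and matching temperature and linewidth keeps the same fraction of each signal inside the integration window. Little besides inositol is left to separate the tubes.

A difference that came out too small would most naturally reflect a constant signal underneath the inositol, adding to both integrals and diluting the contrast. In spinal cord that is a real concern, because glycine resonates near 3.55 ppm and macromolecules contribute at short echo times. These tubes contain neither. Creatine's other peak is near 3.9 ppm, and N-acetylaspartate's nonexchanging protons lie near 2.0, 2.5 to 2.7 and 4.4 ppm, all clear of the window. At 9.4 T the inositol signal will appear as multiplets around 3.52 and 3.61 ppm, but both scale with its concentration, so the same window in each tube preserves the proportion.

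That leaves chance. If the 4% repeatability is the standard deviation of each measured ratio, the comparison carries about 5.7% relative uncertainty, or roughly 7.5 percentage points on the expected 33%. The 20% threshold is nearly two standard deviations lower, so a sound coil would miss it only a few percent of the time on a single pair of scans. That is a reasonable margin for an acceptance test, which only has to demonstrate the coil's performance in these solutions.

They should expect the 8 mM tube to read about 33% higher than the 6 mM tube, and they can book the session with this pair as planned.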